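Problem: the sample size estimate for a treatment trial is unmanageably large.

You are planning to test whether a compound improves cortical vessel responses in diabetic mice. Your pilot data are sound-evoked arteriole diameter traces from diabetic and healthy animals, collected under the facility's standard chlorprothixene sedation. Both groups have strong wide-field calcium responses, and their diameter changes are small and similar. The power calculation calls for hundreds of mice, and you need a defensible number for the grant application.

Likely cause: The healthy mice barely dilate, so the pilot cannot reveal a deficit. Chlorprothixene can suppress nearly all evoked arteriole dilation despite normal-looking calcium signals. Adding animals or lengthening the sound will not restore it.

Remedy: Set this effect size aside and repeat the pilot, awake if possible. Otherwise, use fresh animals on about 1% isoflurane with no chlorprothixene premedication. This slows dilation but retains or increases its size, whereas levels beyond about 1.5% reportedly weaken it.

Let resting diameter stabilise, match vessel size and depth, and present 2 seconds of 80 dB white noise. Allow for the later peak when choosing the search window and trial spacing. Express each trial-averaged response as 100 × (peak − baseline) / baseline. Recalculate the sample size from the new between-mouse variance and the fraction of any diabetic deficit you hope to reverse.

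Verification: Support for these drug effects is limited and varies between labs, and diabetic mice may behave differently. Require healthy animals to dilate clearly beyond their silent-trial fluctuations before trusting the new estimate.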